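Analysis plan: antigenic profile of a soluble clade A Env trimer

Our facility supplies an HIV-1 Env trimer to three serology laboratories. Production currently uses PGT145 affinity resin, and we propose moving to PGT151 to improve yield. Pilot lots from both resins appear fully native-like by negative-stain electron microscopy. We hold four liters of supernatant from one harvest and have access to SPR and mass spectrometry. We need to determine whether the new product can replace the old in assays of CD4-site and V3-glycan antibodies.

Rationale. Checking only the apex and interface would be insufficient. Each resin selects entire trimers with particular glycosylation, so products of indistinguishable shape can differ at epitopes that neither resin touches. We provisionally predict greater VRC01 and PGT121 binding after the switch. Because this expectation derives from a single clade C genotype, we will test for changes in either direction.

Selection screen. We will review recoveries, binding stoichiometries and available neutralization curves for low values, shallow slopes or plateaus. Complete neutralization will not count as proof of unbiased capture. Nearly complete recovery on both resins would predict small shifts.

Materials. The supernatant will be split among PGT145, PGT151 and 2G12 columns, followed by identical size exclusion. The less selective 2G12 product will be the reference, since our current product may itself be unrepresentative.

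Primary analysis. Replicate SPR runs at matched trimer capture will cover the apex, CD4 site, V3-glycan region, outer-domain glycans, interface, fusion peptide and gp41. No antibody's response will be used to normalize another's, because any of them may move.

Occupancy. Binding levels and dissociation will be reported separately, as unchanged off-rates can hide a loss of available sites. Fab titrations will supply stoichiometry through the expression (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Glycans. Mass spectrometry will resolve each site, because overall composition can run opposite to local changes. Links with binding will be described as correlations.

Decision. We will select the resin that best preserves CD4-site and V3-glycan binding. Products will be declared interchangeable only if differences fall within limits set beforehand from assay precision. Otherwise, any switch will require the laboratories to establish new baselines. We will draw no conclusions about neutralization from these measurements.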